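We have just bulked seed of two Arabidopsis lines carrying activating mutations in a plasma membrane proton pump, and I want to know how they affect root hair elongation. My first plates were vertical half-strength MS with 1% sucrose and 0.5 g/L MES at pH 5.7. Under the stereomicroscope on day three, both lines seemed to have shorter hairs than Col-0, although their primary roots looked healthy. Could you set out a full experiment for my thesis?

The essential step is to compare the lines at two buffer strengths. Activated pumps acidify medium containing only 0.5 g/L MES, and that acidity shortens hairs. Stronger buffering can reverse the ranking, so simply scaling up your first plates could give you a precise but misleading answer.

1. For one litre of strongly buffered medium, dissolve 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES, giving 10 mM. Subtract any MES supplied with the salts. Adjust to pH 5.7 with KOH, make up to volume, add 8 g agar and autoclave.

2. Pour your standard plates alongside. Consider matching their potassium to that added as extra KOH, because activated lines are sensitive to high potassium.

3. Sow all three genotypes on both media. Also sow Col-0 on plates ranging from pH 5.7 to 5.0 to see what acidity does alone.

4. Photograph everything on day three. Measure several hundred hairs per group, keeping seedlings or plates as the replicates.

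5. If you can, film about ten hairs per genotype until they stop, allowing eight to ten hours. This separates slow growth from early arrest.

6. Calculate each mutant's difference from Col-0 on each medium and fit length = genotype + buffer + genotype × buffer. An interaction in which the deficit closes or becomes an advantage at 10 mM points to medium acidification.

7. Confirm acid release by moving spare seedlings onto 0.006% bromocresol purple plates at pH 6.5, which turn yellow near pH 5.2. If roots also acidify the 10 mM medium, try more MES while checking that Col-0 grows normally.

The evidence for reversal is narrow and 10 mM has not been optimised, so your age-matched comparison matters. Longer hairs would not prove wall loosening, because acidity may also act through nutrient uptake. Do not extend the shortening to primary or lateral roots, and keep buffering weak when measuring acid release itself.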